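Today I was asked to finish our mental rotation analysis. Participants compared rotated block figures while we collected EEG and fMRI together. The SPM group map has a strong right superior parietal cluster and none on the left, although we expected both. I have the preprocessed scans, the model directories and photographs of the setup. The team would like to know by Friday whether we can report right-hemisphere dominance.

I'm tempted to loosen the p threshold, but that presumes the left side was tested. The EEG cables may have darkened it below SPM's 80% intensity cutoff, and it takes only one person to punch a hole in the group mask.

So my first job is to view every mask on the anatomy and count the proportion of parietal voxels kept on each side. I'll compare the mean functional images with those masks and the cabling in the photographs.

If tissue was rejected but still has signal, I'll compute each person's normalised, smoothed mean M and the across-person average G. Their smoothed volumes get multiplied by G / M, except where M is almost zero. Then I'll refit both levels and reopen the masks. Dimming shared by everyone would persist, so I may need a lower cutoff plus an explicit brain mask.

This fix rests on little evidence and amplifies noise too. I'll see whether activation varies with 1 − M / G and compare left and right temporal signal-to-noise before testing dominance directly in mirrored, equally covered regions. If the left is unusable, Friday's answer is that we cannot assess it.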